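To find out whether cool living expands a fat cell's respiratory capacity, you drive its oxygen consumption to the maximum. Cells adapted to 31°C beat controls when you measure at 31°C, yet can merely tie at the usual 37°C. We don't know why.

To find a productive RNA-making enzyme, you screen candidates, usually in the mildly alkaline buffer devised for the standard one. Some work best in mild acid, and you throw them away. Both verdicts depend on a setting that everyone held constant.

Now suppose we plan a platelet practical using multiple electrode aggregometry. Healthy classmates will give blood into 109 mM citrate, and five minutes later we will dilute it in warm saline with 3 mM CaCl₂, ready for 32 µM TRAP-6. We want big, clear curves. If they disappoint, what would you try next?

Ask what we have held constant, because the best option at one value needn't be best at another. For cells and enzymes, read diluents. For temperature and pH, read minutes since collection. Our curves may undersell perfectly good platelets.

No analogy tells you which diluent suffers, so remember this unexplained fact. Calcium helps after a rest, but at five minutes its TRAP response falls about 30% short of its rested value. Plain saline has no such shortfall, and on limited evidence comes out ahead.

Try plain 154 mM NaCl, then, alongside the calcium diluent on split samples at five and 30 minutes. Or rearrange the class, keep the calcium, and test at 30–120 minutes.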